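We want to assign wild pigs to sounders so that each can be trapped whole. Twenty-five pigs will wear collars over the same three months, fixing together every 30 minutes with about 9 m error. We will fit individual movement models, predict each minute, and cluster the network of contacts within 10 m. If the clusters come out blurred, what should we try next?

Unequal tracking periods often blur a network, but all your pigs will be followed over the same months.

Look instead at how the links are made: positions are estimated one individual at a time, then compared at a distance about equal to their uncertainty. Small independent adjustments can separate things that belong together, and the closest partners have the most to lose.

Interpolation can thus weaken links within sounders, probably because nothing holds companions' fitted tracks together. Meanwhile it adds links between pigs that seldom meet. Both changes would blur your clusters, and you might split one sounder on paper and close the trap on only part of it.

Before changing the clustering algorithm, rebuild the network from the raw fixes. Convert the predictions to 30-minute windows and compare daily rates for every pair. Even if one close minute is enough to score a window, companions can lose more contacts than they gain. List which links appear, vanish, strengthen and weaken, keeping frequent and rare associates apart, and try 5 and 15 m too. If the strongest raw links shrink, base membership on the raw rates and show both versions, keeping the interpolated tracks for locating occasional meetings between sounders.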